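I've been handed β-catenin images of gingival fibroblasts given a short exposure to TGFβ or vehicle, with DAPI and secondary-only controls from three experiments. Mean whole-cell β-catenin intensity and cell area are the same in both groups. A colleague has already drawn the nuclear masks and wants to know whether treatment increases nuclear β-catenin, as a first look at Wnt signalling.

I'll compare background-subtracted nuclear intensity as usual, paired by experiment. That readout misleads when TGFβ raises β-catenin throughout a fibroblast, brightening nuclei without Wnt transcription, and then each nucleus needs dividing by its own cytoplasm. Here the whole-cell level hasn't moved, so there is no general rise to cancel, and brighter nuclei would reflect redistribution. The existing masks will do.

Whether TGFβ activates Wnt targets varies between labs' reports, so if the nuclei do brighten, I'll check AXIN2 before making any claim about transcription.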